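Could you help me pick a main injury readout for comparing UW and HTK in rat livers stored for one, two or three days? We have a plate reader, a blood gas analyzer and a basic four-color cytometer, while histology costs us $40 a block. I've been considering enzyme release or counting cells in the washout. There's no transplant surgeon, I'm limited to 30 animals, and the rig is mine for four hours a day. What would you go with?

I'd use LDH release during a fixed warm reperfusion as the main readout. It's cheap, runs on your plate reader and captures cells that have burst. Hepatocyte counts in the first washout can make a three-day liver look healthier than a one-day liver, possibly because badly injured cells disintegrate or only detach after sustained perfusion.

Use four livers per solution per storage time, which takes 24 rats and leaves three fresh controls and three for pilots or failures. Flush out the storage solution with a fixed volume, then reperfuse for 90 minutes at 37 °C with Krebs-Henseleit gassed with 95% oxygen and 5% CO2, at about 3 ml/min/g. With setup and cleaning, that fits one liver comfortably into your slot.

Sample at 5, 15, 30, 60 and 90 minutes, and make total release per gram at 90 minutes your endpoint. Randomize the order and compare solutions across all three times with a two-way ANOVA on log values, since four per group will only reveal large differences on any single day.

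The other readouts each have a place:

- ALT is more specific to hepatocytes and worth running alongside. AST is a practical choice if you need to batch samples at minus 80 °C.
- Bile output and oxygen uptake are better if your question is function, though bile may be near zero by day three.
- Cytometry is worthwhile if you want to know which cell types are shed. Use the mixed perfusate accumulated over the whole run. Its hepatocyte share tracks injury after three hours at room temperature, but for a shorter, warm run, check that it puts fresh, one-day and three-day livers in order.
- Histology shows the sinusoidal damage that enzymes miss. Fix the same lobe from every liver and embed later, for at most $1,200.

Measure LDH the same day without freezing, because the liver isoform is cold-sensitive, and use a three-day pilot to find dilutions that keep the assay linear. Weigh the livers before storage, too, since they swell differently in UW and HTK, which would bias every per-gram result.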